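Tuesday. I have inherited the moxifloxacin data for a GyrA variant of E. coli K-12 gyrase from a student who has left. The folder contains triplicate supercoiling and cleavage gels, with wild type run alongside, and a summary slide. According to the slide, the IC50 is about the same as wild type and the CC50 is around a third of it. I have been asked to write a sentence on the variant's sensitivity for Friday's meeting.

These numbers arise when someone measures bands across a dilution series and finds where each curve gets halfway to its own limit. The height drops out of the summary. A variant that traps almost no cleavage complexes could produce this very slide, because moxifloxacin might still stall its supercoiling. For now I can only say that potency appears retained.

I need the gels. First I will check for matched enzyme and DNA, similar drug-free activity, and saturation. Then I will calculate linear DNA as a percentage of input and fit baseline + A × c^h / (CC50^h + c^h), with c for concentration and h for Hill slope. Each enzyme gets its own no-drug baseline.

My sentence depends on A(variant)/A(wild type) and its spread across the triplicates. Near one, with potency intact, means sensitive. Severalfold lower supports resistance, and would make me distrust that low CC50. Anything between is partial, as there is no established threshold.

I will suggest checking matched strains too, although sensitive topoisomerase IV could conceal the effect there.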